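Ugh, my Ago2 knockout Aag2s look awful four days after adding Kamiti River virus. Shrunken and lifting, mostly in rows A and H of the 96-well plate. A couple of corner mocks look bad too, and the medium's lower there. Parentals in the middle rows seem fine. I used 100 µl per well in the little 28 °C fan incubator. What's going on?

This looks like evaporation. Sick corner mocks with low medium point to the fan drying the outer wells and concentrating the salts. Because your knockouts were at the edges and parentals in the middle, this plate can't tell you whether losing Ago2 also makes the virus harmful.

Repeat using only the inner 60 wells, with 150 µl of medium each and 200 µl of sterile PBS in the outer wells. Keep the plate in a loosely lidded box with damp towels, away from the fan, and intersperse both lines, infected and mock. Weighing it on days zero and four will show whether the drying has stopped.

If only infected knockouts still suffer, suspect real cytopathic effect, since a normally mild virus can damage cells that lack RNAi. Measure viability by MTT against each line's own mock, and compare viral RNA between lines. If knockout mocks struggle too, seed more densely and test for mycoplasma.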